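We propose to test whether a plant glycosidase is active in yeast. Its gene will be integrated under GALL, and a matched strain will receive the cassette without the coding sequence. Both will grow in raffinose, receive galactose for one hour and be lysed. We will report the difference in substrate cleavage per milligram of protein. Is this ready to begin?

**Review**

Native yeast glycosidases are the obvious concern, but the identically treated partner strain accounts for them.

I also checked whether the blank is merely turned down, since leftover activity inflates such blanks, much as software set to cancel vowel variation leaves plenty in a speaker's headphones. GALL invites this error. It leaks more in raffinose than the much stronger GAL1, probably because losing a paired Gal4 site weakens Gal80 repression.

However, a leak needs a gene to express, and this blank has no coding sequence. It cannot make any plant enzyme, whatever the promoter does. The difference between the lysates therefore answers the question asked. Keep GALL and run the assay as written.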